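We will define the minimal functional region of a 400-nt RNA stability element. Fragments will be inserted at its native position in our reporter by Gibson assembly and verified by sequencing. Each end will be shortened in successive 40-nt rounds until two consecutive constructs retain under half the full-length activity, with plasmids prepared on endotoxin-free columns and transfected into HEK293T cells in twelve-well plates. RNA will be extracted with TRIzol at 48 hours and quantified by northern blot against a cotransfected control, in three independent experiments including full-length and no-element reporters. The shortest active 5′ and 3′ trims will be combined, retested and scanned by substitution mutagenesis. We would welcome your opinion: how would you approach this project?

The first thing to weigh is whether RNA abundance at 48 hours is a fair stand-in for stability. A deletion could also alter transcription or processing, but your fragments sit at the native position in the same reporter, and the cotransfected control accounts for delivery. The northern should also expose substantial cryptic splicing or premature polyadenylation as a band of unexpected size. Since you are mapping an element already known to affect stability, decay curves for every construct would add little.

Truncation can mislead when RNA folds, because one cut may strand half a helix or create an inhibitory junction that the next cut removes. But must the very next cut remove the problem? Your stopping rule assumes so. If a dispensable structure covers 100 nt or more, two or three successive cuts could each leave a remnant that disrupts the core, with activity returning only once the whole structure is gone. An active construct thus shows that the deleted sequence is unnecessary here, whereas even consecutive inactive ones are ambiguous. Stopping at them risks overestimating the element and scanning sequence it does not need, and replication would not expose the error.

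This may not affect your element, but only deeper cuts can tell. I would replace the stopping rule with a complete 40-nt series from each end, setting each boundary at the shortest reproducibly active construct regardless of failures along the way. Then combine, retest and scan as you propose.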